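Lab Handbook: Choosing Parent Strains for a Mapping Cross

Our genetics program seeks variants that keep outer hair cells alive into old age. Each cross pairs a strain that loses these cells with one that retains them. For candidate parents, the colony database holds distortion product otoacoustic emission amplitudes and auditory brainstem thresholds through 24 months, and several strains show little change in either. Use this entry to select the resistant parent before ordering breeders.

Approve a parent only after its cells have been counted. A strain can keep nearly youthful emissions with about half to three quarters of its outer hair cells absent at the nominally matching place. Choosing from recordings alone could commit years of breeding to a parent that lacks the trait.

1. Obtain young, intermediate and old cochleae from each candidate, ideally from recorded ears. Include mice around ten months old, because apical loss may already be visible.
2. Stain whole mounts with phalloidin and anti-myosin VI. Together they distinguish remaining hair cells from scars.
3. Survey the apex, middle and base, including every tested frequency place, and log distances from the apex. This is the crucial step. Strains that hear well can lose apical cells first, so basal fields and reassuring low-frequency emissions can both point to the wrong parent.
4. Count inner and outer hair cells separately per 100 micrometers, because inner cells can persist where outer cells disappear. Add fields in patchy areas so that one gap does not dominate.
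5. Calculate percent survival as 100 × old density / mean young density. Match both place and strain, because initial densities differ.
6. Review survival against amplitude change at each frequency. Check the map and nearby fields when they diverge, but retain verified low counts, since survivors or more basal cells may sustain emissions. Lower stimulus levels may uncover deficits, and scanning electron microscopy shows whether remaining bundles are orderly.
7. Rank candidates by regional survival. Good brainstem thresholds can also accompany heavy loss, while weak emissions can come from cells that are alive but impaired.

The size of this mismatch is established only for males of one strain, so check the sexes you will phenotype and never convert decibels to cell numbers. Mark uncounted candidates as follows: "Emissions were maintained at tested levels. Survival is unassessed, and substantial loss is possible."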